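A shielded target looks unresponsive. A reagent aimed at the inner face of a membrane transporter may inhibit binding only partly, even in great excess, because little crosses the membrane. Enough detergent reveals the full effect.

Likewise, an insect gland can appear empty of lipid when its wall excludes the stain, although related species stain well. Puncturing the wall exposes the contents. In both cases, a weak response reflects failed delivery.

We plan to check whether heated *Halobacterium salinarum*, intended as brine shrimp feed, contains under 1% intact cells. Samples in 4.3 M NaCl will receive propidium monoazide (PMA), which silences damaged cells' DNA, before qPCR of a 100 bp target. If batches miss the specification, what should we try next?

This reagent also has a boundary to cross, and any shortfall will resemble resistance. The cell's protein S-layer probably obstructs PMA as the membrane and gland wall obstruct their reagents. Salt separately weakens the dye, so fully killed feed could be rejected. Detergent or puncturing, however, would destroy the very integrity being measured.

Before heating harder, loosen only the coat and lengthen the target. Resuspend cells in 2 M NaCl, 25 mM KCl and 15% sucrose, which keeps live cells whole. Give them 5 mM EDTA for ten minutes, treat with 50 µM PMA, illuminate, and amplify about 580 bp. Expect live controls to stay put and killed ones to shift over ten cycles. Make both changes, since omitting EDTA leaves about six cycles and keeping the short target about three.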